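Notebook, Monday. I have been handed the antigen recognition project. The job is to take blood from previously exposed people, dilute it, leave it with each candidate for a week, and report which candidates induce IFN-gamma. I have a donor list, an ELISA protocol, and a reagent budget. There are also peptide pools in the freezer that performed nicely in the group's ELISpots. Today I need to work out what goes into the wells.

Using the freezer stock is tempting, but those pools only had to last a night. My readout needs dividing T cells to stay stimulated for days, in a culture containing blood proteases. The peptides would probably break down early, and I could mistake good antigens for unrecognized ones.

So I need recombinant proteins, at 5 µg/mL in blood diluted 1:10 with RPMI and glutamine. They may bring endotoxin, so I will multiply each lot's EU/mg by 5, divide by 1,000, and aim below about 0.1 EU/mL.

Would mitogen warn me of antigen loss? It would not. Besides medium and mitogen, I need a known antigen as protein and an irrelevant protein made the same way.

How sure am I? The evidence is thin, the mechanism is unproven, and not every lab sees this. I will first run the known antigen in both forms, overnight and for seven days, with sensitized and unexposed donors. Peptides that work only overnight would support my concern. Meanwhile, I will reserve the pools for short assays.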